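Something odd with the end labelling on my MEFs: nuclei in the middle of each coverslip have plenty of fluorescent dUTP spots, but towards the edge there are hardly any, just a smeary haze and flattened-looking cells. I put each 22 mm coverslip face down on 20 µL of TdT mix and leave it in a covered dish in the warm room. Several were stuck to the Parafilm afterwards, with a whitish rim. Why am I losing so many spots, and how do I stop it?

Your coverslips are almost certainly drying from the edge inwards. The whitish rim is dried buffer salt, and drying explains the sticking and flattened cells too. As the mix concentrates, TdT stops working and fluorescent nucleotide deposits as a haze. Twenty microlitres is a very thin film under 22 mm, and a lid alone won't keep it humid in a warm room.

Use 50 µL per coverslip at the same concentrations, on fresh Parafilm in a sealed box lined with wet paper towel. Prewarm the box and keep it level and away from the fan. Don't shorten the incubation to limit drying, since TdT seems to add dye nucleotides slowly and you could lose spots. Counting individual breaks may need about 12 hours, for which I'd use 100 µL. Drain and mount coverslips one at a time so they never dry beforehand. Afterwards, pipette PBS at the edge until each floats free, since pulling them off shears cells. If enzyme is scarce, use 12 or 13 mm coverslips on 20 µL, or more for long incubations.

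Test this on a DNase-treated coverslip, which should label evenly to the edge. If it stays wet but the edges still look poor, check for drying during fixation and washes, then try incubating face up inside a hydrophobic barrier with 100 µL.

I'd repeat the affected samples for counting, because even their centres may have seen concentrated mix.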